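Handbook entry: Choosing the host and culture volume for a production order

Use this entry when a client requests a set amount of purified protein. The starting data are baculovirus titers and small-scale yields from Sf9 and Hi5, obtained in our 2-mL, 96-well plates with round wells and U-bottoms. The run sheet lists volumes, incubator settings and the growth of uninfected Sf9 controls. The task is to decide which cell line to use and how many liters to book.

1. **Check that both amplification and expression ran at about 1,200 rpm on a 3-mm-diameter orbit.** Simply picking the higher yield can mislead if the plates ran at 800 to 1,000 rpm. At those speeds, Hi5 can settle and grow badly, while infected Sf9 can settle and give erratic titers and yields. You could choose the wrong host and book the wrong volume.

2. **Do not accept healthy controls as proof of mixing.** Settling velocity is proportional to diameter squared, so uninfected Sf9 may remain suspended while their swollen neighbors sink.

3. **Repeat slow runs at 1,200 rpm, including virus amplification.** Otherwise, uneven stocks will distort the new comparison. Use this speed for growth and transfection too. Fill wells with 1.0 mL for amplification or 0.5 mL for expression.

4. **Limit evaporation.** Incubate under breathable seals at 27 °C and about 70% humidity for no more than roughly four days, because water loss concentrates the medium.

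5. **Verify suspension in Hi5 and visibly swollen Sf9 at working volume.** Our setting derives from one laboratory's practice. Inspect for sediment directly after stopping, and count the upper liquid before and after mixing. A higher second count fails the check.

6. **If adjustment is needed, test 1,000, 1,200 and 1,400 rpm.** A lower range may hold no adequate setting. Require no sediment, preserved viability and dry seals. Validate other orbits, square wells and volumes outside 0.5 to 1.0 mL separately, since the flow differs.

7. **Compare titers and yields with flasks.** Exclude settling before blaming a construct for variable wells. Locate weak infections with a fluorescent marker, and amplify again to even them out.

8. **Choose the host and calculate the volume.** Take the line with the better reproducible yield, and divide the requested milligrams by its flask-confirmed yield in milligrams per liter. Add a margin for losses on scale-up.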